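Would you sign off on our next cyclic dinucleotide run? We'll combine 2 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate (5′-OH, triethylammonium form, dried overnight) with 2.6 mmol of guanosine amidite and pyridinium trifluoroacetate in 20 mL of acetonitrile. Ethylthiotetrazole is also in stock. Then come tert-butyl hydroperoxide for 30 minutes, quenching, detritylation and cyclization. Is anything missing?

The quantities are standard, but they come from a process in which the reactant has a different history. Previous handling sets a compound's salt form, and that can govern how much dissolves. Remove the handling, and the concentration on paper may never exist in the flask.

Your nominal 0.1 M assumes material that has just been through acid and pyridine. This isolated salt will largely stay solid, so you would commit the batch to a poor coupling. Neither your stock of ethylthiotetrazole nor another charge of pyridinium trifluoroacetate offers a way out.

Please put that treatment back before coupling, even though the hydroxyl is already exposed. To the salt in 24 mL of dichloromethane, add 0.36 mL of water and 24 mL of 6% dichloroacetic acid in dichloromethane. Wait 10 minutes, add 2.9 mL of pyridine, and concentrate. Co-evaporate three times with anhydrous acetonitrile and leave the residue unwashed, as its pyridinium dichloroacetate is probably the activator. It should now dissolve in about 5 mL of acetonitrile. If it does, add your amidite solution to reach 20 mL, and omit the added activator.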